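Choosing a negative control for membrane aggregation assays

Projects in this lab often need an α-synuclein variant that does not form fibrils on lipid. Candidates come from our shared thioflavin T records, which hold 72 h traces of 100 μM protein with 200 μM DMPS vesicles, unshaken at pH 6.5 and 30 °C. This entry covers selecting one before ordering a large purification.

Rerun every candidate for at least 400 h, allowing 600 h, before choosing.

1. Continue through flat stretches. Variants that look inactive for 200–300 h can later outshine wild type 50-fold.
2. Keep wild type's plateau below 1% of detector range, so late rises remain measurable.
3. Take a starting circular dichroism spectrum, then spectra and electron micrographs at 200, 400 and 600 h, because steady fluorescence can hide structural change.
4. Repeat with independent protein and state the duration tested, since these timings rest on one laboratory's work.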